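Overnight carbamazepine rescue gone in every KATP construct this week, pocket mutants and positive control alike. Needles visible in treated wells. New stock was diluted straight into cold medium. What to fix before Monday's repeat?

The needles are almost certainly carbamazepine that crashed out in the cold medium, lowering the dissolved dose. That would explain losing the positive control too, so this week's results say nothing about the pocket mutants.

1. Remake the stock in dry DMSO, for example at 50 to 100 mM, and make sure it is completely clear. Recheck the calculation (236.3 g/mol for the anhydrous form), since an overly strong stock would also encourage crystals.
2. Add it to complete medium at 37 °C while mixing vigorously, then put that on the cells. Use your previously successful dose, typically 10 to 50 µM, with matched DMSO at about 0.1%.
3. Before Monday, incubate a cell-free well overnight and inspect it under the microscope. Carbamazepine should stay dissolved at these doses, so more needles would point to a concentration error or the wrong powder. Discard any medium with crystals, because filtering leaves an unknown dose.
4. On Monday, run the positive control with vehicle, fresh drug and the old stock if you have any. Add 1 to 5 µM glibenclamide as an independent rescue control for a blot or surface stain, though it washes out too poorly for functional assays.

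If only glibenclamide rescues, replace the carbamazepine powder. If neither does, check the cells, transfection and detection.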